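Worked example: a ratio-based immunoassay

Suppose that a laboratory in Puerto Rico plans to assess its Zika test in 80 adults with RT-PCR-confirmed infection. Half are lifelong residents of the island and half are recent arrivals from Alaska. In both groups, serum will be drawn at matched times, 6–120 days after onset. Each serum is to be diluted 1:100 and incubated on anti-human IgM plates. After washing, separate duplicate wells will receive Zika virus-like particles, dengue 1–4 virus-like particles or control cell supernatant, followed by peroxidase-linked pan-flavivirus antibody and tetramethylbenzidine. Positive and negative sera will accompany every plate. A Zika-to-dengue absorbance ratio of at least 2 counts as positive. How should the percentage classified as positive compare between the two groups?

Let's start with what separates our groups besides their address. Most lifelong Puerto Rican adults have had dengue, while few Alaskans have, so we might worry that Zika recalls dengue antibodies, inflates our denominator and pushes true cases below 2. That error would not cancel in a ratio.

Now we follow those antibodies through the plate. The recalled response is overwhelmingly IgG, and we capture IgM and wash before adding antigen. IgG therefore has little chance to add dengue signal or mask the particles. IgM from dengue years ago has gone, and the new IgM comes largely from B cells freshly selected by Zika, so it tends to favour Zika. Some cross-reacts, but that happens in both groups. To lose a case, we need the dengue absorbance to exceed half the Zika absorbance. Recent dengue or unusually cross-reactive IgM could do that in a few residents, but probably not in many.

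We should also ask whether residents simply make less IgM, as can happen in secondary flavivirus infections. A proportional fall in both signals cancels, but plate background stays put, so weak sera drift towards a ratio of 1. This matters only as the Zika signal nears background, mainly in the earliest or latest draws. Zika IgM usually remains detectable for months, and our control supernatant wells will identify the weak samples.

So we should expect a high and broadly similar percentage positive in both groups. Residents may contribute a few extra borderline or missed results, but prior dengue is unlikely to produce a large gap in this IgM capture format.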